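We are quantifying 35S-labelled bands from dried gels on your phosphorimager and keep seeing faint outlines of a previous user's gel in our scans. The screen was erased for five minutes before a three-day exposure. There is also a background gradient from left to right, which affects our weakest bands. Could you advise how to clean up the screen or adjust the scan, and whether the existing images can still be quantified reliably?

The outlines are most likely residual signal from incomplete erasure, although contamination of the screen or cassette is also possible. Scan settings will not remove either.

1. Erase for 20 to 30 minutes and scan immediately. If the ghost remains, erase again and check that all the eraser lamps work.
2. Once it is blank, leave the screen in the empty cassette overnight, or ideally three days, and rescan. A returning pattern suggests contamination or a heavily overexposed screen. Survey both, clean with the manufacturer's recommended cleaner and a lint-free cloth, and change screens if it persists.
3. Repeat the blank exposure and scan with the screen rotated 180 degrees in the scanner. A gradient that stays on the same side of the image points to the scanner, which needs servicing. One that rotates suggests uneven erasure or stray light, so check the lamps and load in dim light.

Existing bands clear of the ghost are usable if unsaturated and well above background. Quantify the raw files using local background above and below each band. Exclude bands that overlap the ghost or change appreciably with your choice of background box.

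For those, re-expose the dried gels on a clean, freshly erased screen. With a half-life of 87 days, 35S loses only about 10% in two weeks.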